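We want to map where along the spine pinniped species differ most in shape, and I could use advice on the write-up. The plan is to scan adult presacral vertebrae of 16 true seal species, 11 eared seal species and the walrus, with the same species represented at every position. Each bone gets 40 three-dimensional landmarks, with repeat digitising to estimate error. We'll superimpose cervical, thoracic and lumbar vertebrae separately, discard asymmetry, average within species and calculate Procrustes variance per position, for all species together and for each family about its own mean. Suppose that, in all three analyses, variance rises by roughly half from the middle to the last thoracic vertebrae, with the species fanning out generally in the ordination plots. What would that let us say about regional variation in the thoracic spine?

A rise of half in variance means that species lie about 22% farther from the mean shape, so it is worth asking what else could produce that much spread.

Unequal family sizes or a few odd species are one candidate. However, the same species appear at every position, so sample-size bias (roughly 6% for 16 species and 9% for 11, if you divide by n) cancels along the spine. One outlier among 28 would need roughly 15 times the usual squared distance to supply the whole rise. That would be conspicuous in the ordination, and it would not explain general fanning within both families.

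Digitising error could also grow as rib facets become indistinct. If it contributed roughly 5 to 10% of mid-thoracic variance, it would have to increase six- to elevenfold. That is unlikely, and your repeats will measure it.

You could therefore say that interspecific shape disparity increases towards the posterior thoracic spine, by about half, both across pinnipeds and within true seals and eared seals. The pattern is not merely a split between families or a walrus effect. State how you matched positions where thoracic counts differ, keep numerical comparisons within the thoracic superimposition, and present any locomotor explanation as a hypothesis.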